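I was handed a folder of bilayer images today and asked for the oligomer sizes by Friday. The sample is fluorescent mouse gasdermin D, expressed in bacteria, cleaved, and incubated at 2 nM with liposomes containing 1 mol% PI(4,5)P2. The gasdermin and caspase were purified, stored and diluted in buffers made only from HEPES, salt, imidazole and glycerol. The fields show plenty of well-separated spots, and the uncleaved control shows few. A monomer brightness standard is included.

My default is to fit the brightness histogram, whose weakness is that it cannot show protein that washed away. That matters when nanomolar gasdermin D meets 1 mM DTT, TCEP or mercaptoethanol, which can sharply cut the number of bound spots. Labs disagree about that effect, so with such a buffer I would check it by counting spots with and without the additive.

Could any have entered here? Carryover is the concentration in each stock divided by its dilution factor, and the caspase is an easy source to forget. But neither protein ever saw a reductant, so both contributions are zero. There is nothing to exchange or repeat, and the default analysis stands.

I will record spots per area for the cleaved and uncleaved samples, then extract background-subtracted intensities. I will fit Gaussians at one, two, three and higher multiples of the monomer standard and correct the proportions for dark tags. Mostly dimers and trimers would be reasonable at this concentration. Friday's report will give that distribution, with the density beside it.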